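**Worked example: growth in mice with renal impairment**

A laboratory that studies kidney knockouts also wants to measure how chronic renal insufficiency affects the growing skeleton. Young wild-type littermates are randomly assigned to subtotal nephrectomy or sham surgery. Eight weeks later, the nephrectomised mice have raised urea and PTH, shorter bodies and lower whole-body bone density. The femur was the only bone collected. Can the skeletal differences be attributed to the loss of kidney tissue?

They can. Sampling only the femur is a weakness in conditional knockouts, because a driver such as γGT-Cre may recombine in spine while long bone tests negative. Such animals need separate spinal testing and inspection for vertebral and tail malformations. These mice are wild type, so no Cre-mediated deletion can occur. Compare length and density between the randomised groups, allowing for sex and litter, and report confidence intervals with the blood results. The differences estimate the overall effect of nephrectomy, including any resulting fall in food intake.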